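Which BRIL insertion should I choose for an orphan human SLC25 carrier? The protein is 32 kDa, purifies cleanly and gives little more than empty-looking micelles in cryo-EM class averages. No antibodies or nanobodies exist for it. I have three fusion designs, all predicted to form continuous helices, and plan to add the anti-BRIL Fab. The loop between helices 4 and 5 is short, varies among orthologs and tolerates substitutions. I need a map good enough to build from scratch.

Try borrowing an epitope first. Even junctions predicted to be helical can bend, so aligning on BRIL can blur your carrier.

Uncoupling protein 1 has a published nanobody against its helix 4–5 loop. Superpose that complex on your model and swap in the segment, about 20 residues, keeping helical register and adding no linkers. Copy nearby supporting residues too. Adapt the nanobody's framework to bind the universal Fab, NabFab, then add both, plus the elbow-stiffening anti-Fab nanobody.

This can resolve side chains, but the evidence comes from one target, so check activity and your carrier's helices in pilot data.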